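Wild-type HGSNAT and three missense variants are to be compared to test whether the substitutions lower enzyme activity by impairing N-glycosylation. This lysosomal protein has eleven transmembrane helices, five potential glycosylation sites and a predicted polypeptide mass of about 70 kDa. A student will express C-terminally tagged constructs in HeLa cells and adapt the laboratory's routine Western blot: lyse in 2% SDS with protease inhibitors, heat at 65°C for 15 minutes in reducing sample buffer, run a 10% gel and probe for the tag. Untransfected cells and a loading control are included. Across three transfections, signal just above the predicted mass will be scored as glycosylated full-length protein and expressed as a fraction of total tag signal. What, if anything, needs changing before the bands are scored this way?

The score requires that the protein enters the gel, that band position identifies glycosylation, and that the fraction changes only when glycosylation does. Untransfected cells establish tag specificity, and replicates establish reproducibility, but neither tests these requirements.

Heating at 65°C is gentler than boiling, yet a protein with eleven transmembrane helices can still aggregate in SDS at that temperature. Material could remain in the well or transfer poorly while a soluble loading control looks normal. Since losses need not be equal across forms or variants, taking a fraction does not cancel them.

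Band position is a weaker assumption still. Five occupied sites would add roughly 10–15 kDa, but very hydrophobic proteins bind SDS unusually and often run faster than predicted by a similar margin. Fully glycosylated HGSNAT could therefore run at or below 70 kDa. Conversely, a variant lacking one glycan would shift by only 2–3 kDa and could still be scored as glycosylated. The reference must be the same protein without its glycans.

Finally, HGSNAT is cleaved in lysosomes, so a C-terminal tag can report both the precursor and a smaller mature fragment. A variant that is glycosylated normally but retained in the endoplasmic reticulum would escape cleavage and could score higher than wild type. The proposed fraction thus mixes glycosylation with trafficking.

The scoring should therefore change, with two precautions. First, compare wild-type aliquots held at room temperature and at 65°C, blotting the wells and stacking gel too, and drop the heating if it costs monomer. Second, run each construct with and without PNGase F, after diluting the SDS and adding nonionic detergent, and omit the usual boiling step. Score the size of the precursor's shift on digestion, keeping the cleaved fragment separate. A reproducibly smaller shift than in wild type would support impaired glycosylation, though it would not by itself explain the lower activity.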